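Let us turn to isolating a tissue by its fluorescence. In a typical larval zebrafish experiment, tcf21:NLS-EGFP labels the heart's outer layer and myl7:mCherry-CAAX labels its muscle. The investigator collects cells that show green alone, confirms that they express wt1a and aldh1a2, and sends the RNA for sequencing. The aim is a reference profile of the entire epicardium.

The words "green alone" would stop a heart specialist. Certain ventricular epicardial cells also glow faintly red, so this sample shortchanges the ventricle and likely overweights the outflow tract. Both regions express those markers, so the check passes regardless. Before rejecting two-color cells, find them in undissociated, stage-matched hearts, using sensitive confocal slices that resolve epicardium from muscle. Where they belong to the outer layer, collect them as well. Our knowledge here extends only to these reporters at four days. If your epicardium shows no red, strict gating is fine.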